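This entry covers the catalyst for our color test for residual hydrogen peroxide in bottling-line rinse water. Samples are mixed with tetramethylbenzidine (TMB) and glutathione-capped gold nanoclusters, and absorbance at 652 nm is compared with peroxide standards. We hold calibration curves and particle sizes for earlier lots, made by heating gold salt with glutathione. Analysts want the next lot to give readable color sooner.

1. Bring 2 mM HAuCl₄ with 3 mM glutathione to pH 10, using about seven NaOH equivalents per gold, before heating. Unadjusted growth, near pH 2, yields roughly thirtyfold slower catalysts.
2. Heat for 24 hours at 70 °C to form the clusters, then purify them.
3. Run the color test near pH 3, because neutral conditions suppress activity.
4. Compare old and new lots by blank-corrected initial rate at equal gold, because sizing misses the difference.
5. Recalibrate, because supporting evidence is sparse and the gain at trace peroxide may be smaller.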